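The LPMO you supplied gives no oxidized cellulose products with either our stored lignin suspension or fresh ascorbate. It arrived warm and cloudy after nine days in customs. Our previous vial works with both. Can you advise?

The enzyme has most likely denatured and aggregated during the nine days in customs, and the vial should be replaced. We're sorry it reached you that way. Since your previous vial works with both reductants, there is no reason to change your lignin or assay.

For the replacement request, please send us:

- The order and lot numbers, a photo of the vial, and the comparison chromatograms if available.
- Your customs broker's details and any required import documents, so that clearance can be prepared before a cold shipment early in the week.

Meanwhile, use the previous vial for essential experiments, keeping a little to compare with the replacement on arrival.

If you are short of enzyme, one rescue attempt is reasonable, although the odds are poor. Spin an aliquot at about 15,000 g for 10 minutes at 4 °C and measure the protein in the supernatant. If little remains, stop there. If most is soluble, incubate it with equimolar copper sulfate for 30 minutes on ice, desalt, and test at 1 µM with 1 mM ascorbate alongside the old vial. Use any recovered activity for qualitative checks only, because the cloudiness could also be microbial growth and a damaged preparation won't give dependable rates.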